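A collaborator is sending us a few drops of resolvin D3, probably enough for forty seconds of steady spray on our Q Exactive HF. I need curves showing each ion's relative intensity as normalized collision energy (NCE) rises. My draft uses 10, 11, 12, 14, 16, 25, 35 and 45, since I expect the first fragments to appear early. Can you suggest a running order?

Begin with about 15 scans each at NCE 10, 14, 18, 20 and 24, then stop the pump and compare ion proportions. Lipid mediators on the Q Exactive HF often change hardly at all below about 18, so five of your draft settings could return the same information.

If 10, 14 and 18 differ by more than scan scatter, retain low settings. If all five match, search higher for the first change. If change starts near 18, try 10, 18, 20, 22, 24, 27, 32 and 40, continuing toward 60 for any fragment still climbing. Report measurements across the flat region and fitted values only beyond it.

"Can I trust that short list as much as a complete sweep? What if the curves fit badly?"

Equal accuracy hasn't been shown. Plot measured minus fitted intensity against energy. If the low end misses, try refitting without the flat points and see whether the higher energies improve. If they still miss, report just your measured points and request enough material for a two-minute sweep of 10 to 60.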